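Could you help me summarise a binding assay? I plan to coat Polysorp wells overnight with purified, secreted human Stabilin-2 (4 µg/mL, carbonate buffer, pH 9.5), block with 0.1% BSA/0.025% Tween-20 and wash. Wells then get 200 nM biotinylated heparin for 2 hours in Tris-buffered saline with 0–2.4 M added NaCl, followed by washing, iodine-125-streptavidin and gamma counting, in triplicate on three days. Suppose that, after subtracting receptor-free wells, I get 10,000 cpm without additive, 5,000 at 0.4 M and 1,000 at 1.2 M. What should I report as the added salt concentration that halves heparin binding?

The signal falls from 10,000 to 5,000 cpm at 0.4 M added NaCl, so the midpoint is measured directly. The question is whether that fall reflects heparin binding or another effect of salt.

Salt could strip receptor from the wells, but it would have to remove about half the coating to explain the result. Adsorption to Polysorp is mainly hydrophobic, and NaCl tends to preserve or strengthen it, so such a loss is unlikely. Salt could also interfere with detection, but it is washed away before streptavidin is added, and biotin binding tolerates high salt anyway. By contrast, screening of the attraction between sulfated heparin and basic receptor residues readily explains a decline over this range.

The value to report is about 0.4 M added NaCl for half-maximal binding at 200 nM biotinylated heparin, with 90% inhibition at 1.2 M. If the buffer contains the usual 0.15 M NaCl, the midpoint corresponds to about 0.55 M total. The heparin concentration should accompany the figure, because the midpoint depends on the assay conditions.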